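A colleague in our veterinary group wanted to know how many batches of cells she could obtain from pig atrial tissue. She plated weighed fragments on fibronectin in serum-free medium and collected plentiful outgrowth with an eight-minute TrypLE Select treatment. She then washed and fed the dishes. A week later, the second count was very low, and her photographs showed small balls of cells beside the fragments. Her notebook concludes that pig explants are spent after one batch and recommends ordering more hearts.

That conclusion is premature. The balls of cells suggest that the tissue is still releasing cells that cannot spread. A few minutes of TrypLE may be enough to remove a fibronectin coating. Serum would bring new attachment proteins, but her medium may bring none, and washing only clears the enzyme. Her second count could therefore say more about the dish than about the pig tissue.

She should repeat the work, restoring the coating at every collection.

1. Draw off the medium and wash with saline free of calcium and magnesium.
2. Apply 1× TrypLE Select at 37°C just until the outgrowth detaches, allowing roughly seven or eight minutes at most.
3. Dilute and recover the cells, then wash away the remaining enzyme while keeping the fragments in place.
4. Cover the plastic and tissue with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, using about 5 mL for a 100 mm dish. This is the essential change. She could instead include 10 µg/mL fibronectin in the new medium.
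5. Exchange the coating solution for complete serum-free medium and resume incubation.
6. Collect when the dish is nearly confluent, checking well before a week has passed, and recoat again if the tissue is staying.

Between collections, she should look for flattened cells moving away from the fragments. If time-lapse imaging of an untreated dish shows cells coming out and turning back, that supports an adhesion problem.

The advice rests on limited experience with human tissue, and removal of the coating is an inference, so pig cultures in her setup need their own test. She should divide tissue from several animals by weight among plain feeding, recoating and fibronectin-supplemented medium. Viable cells per milligram and the second harvest divided by the first will show whether the change helps and how many hearts she really needs.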